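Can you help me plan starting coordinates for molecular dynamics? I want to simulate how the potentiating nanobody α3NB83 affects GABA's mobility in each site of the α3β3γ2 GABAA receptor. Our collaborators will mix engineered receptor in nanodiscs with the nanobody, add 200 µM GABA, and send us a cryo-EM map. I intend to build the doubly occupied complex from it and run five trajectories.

Your simulations need two supported GABA poses, and that preparation will show only one. Although α3NB83 binds outside the pockets, adding it first leaves one closed without agonist density. GABA is probably kept out, but might be bound and unresolved. Either way, your second pose would be a guess.

Ask your collaborators to preincubate with 200 µM GABA before introducing 5 to 7 µM nanobody, which gives density in both pockets. Check the two at an identical contour, and launch the doubly occupied runs once each ligand has its own density.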